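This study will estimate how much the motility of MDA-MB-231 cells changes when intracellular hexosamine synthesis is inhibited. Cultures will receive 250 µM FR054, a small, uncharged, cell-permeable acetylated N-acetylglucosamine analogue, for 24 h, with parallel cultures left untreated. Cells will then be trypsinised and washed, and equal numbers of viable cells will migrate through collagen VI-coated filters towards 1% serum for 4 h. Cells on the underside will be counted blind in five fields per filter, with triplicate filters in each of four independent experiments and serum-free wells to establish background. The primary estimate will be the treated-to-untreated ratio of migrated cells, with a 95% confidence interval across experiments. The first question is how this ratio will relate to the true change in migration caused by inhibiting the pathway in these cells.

I want to know what separates the two groups at the filter, apart from hexosamine synthesis. Could the analogue act outside the cells, associating with glycosaminoglycans and changing adhesion? It would need to occupy many sites and stay there. A small, uncharged sugar with masked hydroxyls has neither the charge nor the multivalency for that, and 250 µM is dilute for such weak interactions. Trypsinisation and washing then remove free compound and much of the surface coat, so I dismiss this.

The wash raises another question, because only the treated cells can recover during the assay. However, glycans altered over 24 hours are replaced over many hours to days. Faster O-GlcNAc turnover and replacement of cleaved receptors could allow some recovery in 4 hours, but probably not enough to erase the effect.

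The controls also lack solvent. If the stock is in DMSO, a few tenths of a percent, washed out beforehand, should matter little, although matching it is easy. Equal viable inputs and the short assay largely remove differences in growth and survival.

I therefore expect the background-corrected ratio to be a reasonable estimate of the true change in migration at this degree of inhibition, perhaps slightly closer to one because of the washout.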